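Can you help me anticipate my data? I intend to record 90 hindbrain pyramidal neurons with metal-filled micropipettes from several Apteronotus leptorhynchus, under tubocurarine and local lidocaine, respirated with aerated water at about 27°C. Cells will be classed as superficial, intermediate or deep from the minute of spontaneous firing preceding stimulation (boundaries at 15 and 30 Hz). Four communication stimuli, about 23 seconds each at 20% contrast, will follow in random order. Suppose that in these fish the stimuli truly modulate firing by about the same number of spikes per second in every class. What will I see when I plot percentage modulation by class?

Baseline rate both defines your classes and forms the denominator of percentage modulation, so equal changes in spikes per second will give unequal percentages. Superficial cells fire slowest and deep cells fastest. For illustration, a modulation of 5 spikes per second on baselines of 10, 22 and 40 Hz gives about 50%, 23% and 13%.

Could drift make those baselines unreliable? Each cell needs only about two and a half minutes of recording, with the baseline taken immediately before stimulation. A shift of a few hertz might relabel cells near 15 or 30 Hz, but it would not erase a roughly fourfold difference between the outer classes. Random ordering also keeps drift from consistently favouring one stimulus.

You will see percentage modulation fall from superficial through intermediate to deep cells, roughly as the inverse of baseline rate, probably with the widest scatter among superficial cells. Plot the absolute modulation alongside it. That plot will be about flat, showing that the gradient comes from the same response riding on different baselines.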